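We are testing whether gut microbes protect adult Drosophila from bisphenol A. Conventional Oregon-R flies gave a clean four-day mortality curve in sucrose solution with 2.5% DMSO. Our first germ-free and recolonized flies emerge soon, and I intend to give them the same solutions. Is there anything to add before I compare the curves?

Remake the solutions at 0.25% DMSO or less, using fully dissolved 400× stocks for 0.25%. Germ-free adults can die from 2.5% alone, which would look like microbial protection against bisphenol A. Adding a solvent-free group cannot repair that curve.

Pilot the lower level in germ-free flies for four days, since it is not proven harmless. Then run everything at that level, conventional flies included. Give each microbial condition, even the recolonized one, vehicle and sucrose-only controls. If the vehicle reduces survival, lower it and repeat. Otherwise, compare effects measured against each condition's own vehicle.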